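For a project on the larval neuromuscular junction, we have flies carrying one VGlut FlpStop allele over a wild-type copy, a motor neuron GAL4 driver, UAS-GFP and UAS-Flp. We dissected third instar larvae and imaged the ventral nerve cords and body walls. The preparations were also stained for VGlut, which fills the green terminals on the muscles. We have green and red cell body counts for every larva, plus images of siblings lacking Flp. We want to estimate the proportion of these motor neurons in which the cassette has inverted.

The estimate follows from the events that make a neuron red. Suppose a larva has N green motor neurons. Flp inverts the cassette in a fraction p of them, and a fraction q of those then make enough tdTomato to be seen. The expected number of double-positive neurons is R = N × p × q, so R/N measures the product of p and q.

Reading that ratio as p requires q to be near one. This can be unsafe for a UAS reporter inside an endogenous gene, because it may stay dark despite GAL4 and Flp in cells where the locus is silent. A VGlut insertion in a cholinergic neuron is such a case. The mechanism is not settled, but one would test that dark allele with a broad driver before blaming the stock.

Here the counted cells are glutamatergic motor neurons, and their terminals stain for VGlut. The locus is active in exactly the cells being scored, so that concern does not apply. With GFP confirming GAL4 activity, it is reasonable to take q as near one and use the usual estimate, p ≈ R/N.

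1. Set the red threshold from the siblings lacking Flp, imaged with identical settings.
2. Define the same nerve cord segments in every larva, and select cell bodies by GFP alone to obtain N.
3. Count those cells that exceed the red threshold to obtain R.
4. Calculate R/N separately for each larva.
5. Report the mean of these fractions. Its standard error is their standard deviation divided by the square root of the number of larvae, since the animal is the independent unit.

The fluorescent protein takes time to accumulate, so very recent inversions may be missed and the estimate is formally a lower bound. With that ordinary qualification, the counts already in hand answer the question, and no further crosses are needed.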